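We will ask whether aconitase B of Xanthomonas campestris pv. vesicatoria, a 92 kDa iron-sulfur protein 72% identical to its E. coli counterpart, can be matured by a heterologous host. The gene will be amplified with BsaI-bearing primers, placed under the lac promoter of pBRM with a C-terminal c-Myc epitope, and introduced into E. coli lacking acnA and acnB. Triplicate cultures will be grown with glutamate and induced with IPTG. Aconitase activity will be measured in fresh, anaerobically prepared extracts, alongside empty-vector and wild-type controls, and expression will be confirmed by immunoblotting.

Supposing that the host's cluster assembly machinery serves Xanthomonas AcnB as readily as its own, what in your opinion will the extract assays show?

Aconitase needs an intact [4Fe-4S] cluster to interconvert citrate and isocitrate, so activity reports maturation, while the immunoblot reports only that protein was made. Deleting acnA and acnB removes nearly all background, glutamate lets the mutant grow regardless of complementation, and fresh anaerobic extraction protects the labile cluster.

The c-Myc tag could mask successful maturation only by preventing folding or catalysis. That is unlikely for about ten flexible residues on the end of a 92 kDa enzyme whose cluster is held by internal cysteines within a cleft.

Given a compatible assembly machinery, I expect all three induced cultures to show clear aconitase activity, far above the empty-vector extracts, which should be at or near the detection limit. The blot should show a band at roughly 93–94 kDa. Activity will probably be of the same order as wild type, although the exact ratio will depend on expression from the plasmid. This result would demonstrate that E. coli can mature Xanthomonas AcnB.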